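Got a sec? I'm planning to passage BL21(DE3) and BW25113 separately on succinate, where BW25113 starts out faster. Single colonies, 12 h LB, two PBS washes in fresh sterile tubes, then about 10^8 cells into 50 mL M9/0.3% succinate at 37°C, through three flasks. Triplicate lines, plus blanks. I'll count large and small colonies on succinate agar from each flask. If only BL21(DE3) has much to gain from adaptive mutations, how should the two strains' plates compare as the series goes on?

BL21(DE3) should go from mostly small colonies to mostly large ones as mutants spread, with timing varying between lines. BW25113 should give fairly uniform, larger colonies throughout.

Could the large BL21(DE3) colonies be stray BW25113? It would be enriched if it got in, but you're starting from single colonies and using separate flasks and fresh sterile tubes, so there's no obvious route. To mimic the pattern it would need to enter all three lines, and contaminated shared medium would show in your blanks.

I'd read a rising share of large colonies as adaptation in BL21(DE3), with the BW25113 plates looking much the same from first flask to third.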